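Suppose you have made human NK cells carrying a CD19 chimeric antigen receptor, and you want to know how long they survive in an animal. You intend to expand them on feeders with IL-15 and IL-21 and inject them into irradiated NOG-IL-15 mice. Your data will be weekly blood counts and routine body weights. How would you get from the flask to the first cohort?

Most of you would harvest straight from cytokine medium. With unmodified NK cells expanded this way, that makes these mice lose weight a day or two later, drastically with some donors. Activation of the cells is the likely reason. Washing them and leaving out the cytokines for the last two to four days prevents the loss, and they still persist and work with antibody against lymphoma.

Your cells are engineered, however, so you begin with a small pilot. Divide one donor's culture, wash and rest half for three days, and keep the remainder in cytokines. Wash both equally at harvest. Then give identically irradiated mice rested cells, unrested cells or vehicle. Weigh them beforehand and daily for at least three days, observing your humane endpoints, and count the cells at about three weeks.

Now you can choose. Should all three groups hold their weight, you may skip the rest for this donor. Should the unrested group alone lose weight, with the rested cells persisting, rest the cells for your cohort.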